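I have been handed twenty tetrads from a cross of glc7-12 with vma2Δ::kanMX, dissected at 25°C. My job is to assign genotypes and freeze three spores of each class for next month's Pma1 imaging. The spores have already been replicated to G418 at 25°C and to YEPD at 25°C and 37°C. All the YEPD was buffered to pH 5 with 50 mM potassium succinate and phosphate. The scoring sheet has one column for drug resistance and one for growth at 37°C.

Everything I freeze depends on what that second column means. Normally I would call any spore that grows at 37°C GLC7, but pH 5 buffered YEPD suppresses glc7-12. The single mutants should grow there, and I would end up freezing some as wild-type controls. The spores I expect to grow very poorly are the double mutants.

I will score the cross this way instead.

1. I will identify vma2Δ by G418 resistance and confirm it by poor growth at pH 7.5.
2. I will retest the G418-sensitive spores on unbuffered YEPD at 25°C and 37°C, beside wild type and the glc7-12 parent. Those that fail only at 37°C carry glc7-12.
3. I will compare the resistant spores with the vma2Δ parent at pH 5. Doubles should resemble it at 25°C and fall far behind at 37°C.
4. I will check for 2:2 segregation and sequence the locus in doubtful spores.

The evidence for suppression is only qualitative, so I won't rely on colony size to separate glc7-12 from wild type on the existing plates.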